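Read hastily, a protein that fails after its phosphorylation sites become alanines must need those phosphates. Yet in the DNA repair protein 53BP1, such replacements can also loosen a partner's grip on nearby motifs, probably because the partner touches the flanking residues. Phosphorylation then gets credit for a binding defect.

Bacterial geneticists face something similar when they swap tyrosine for phenylalanine to keep a kinase's tail unphosphorylated. The swap probably also breaks a contact between subunits, just as phosphorylation would, and can reverse the apparent effect on polysaccharide production. In both cases, the altered part has a job that nobody meant to touch.

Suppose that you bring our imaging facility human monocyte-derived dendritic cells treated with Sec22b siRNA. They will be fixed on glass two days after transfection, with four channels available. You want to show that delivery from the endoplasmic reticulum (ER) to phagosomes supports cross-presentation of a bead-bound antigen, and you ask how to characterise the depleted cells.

Here too, one intervention stands in for one function, although its target serves a route that supplies many destinations. Anything else that fails will be charged to the function under study. The siRNA corresponds to the substitutions, ER delivery to the phosphate, and another compartment to the overlooked contact, so the ER's contribution could be overstated. Since you cannot choose a gentler residue with siRNA, you must look for the extra damage.

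In mouse dendritic cells, a Sec22b hairpin can almost abolish storage endosomes containing the peptidase IRAP and syntaxin 6, while ER and lysosome stains stay normal. Losing IRAP alone hastens phagosome maturation and impairs cross-presentation. The endosome evidence comes from one hairpin without rescue, so in human cells it is a suspicion.

We recommend giving your channels to Sec22b, IRAP, syntaxin 6 and LAMP1 as a control. Collect unsaturated stacks of at least ten planes, with identical settings for non-targeting cells. Plot both endosome markers against residual Sec22b, cell by cell. If they decline with it, measure phagosome maturation and phagosomal calnexin separately before crediting the ER.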